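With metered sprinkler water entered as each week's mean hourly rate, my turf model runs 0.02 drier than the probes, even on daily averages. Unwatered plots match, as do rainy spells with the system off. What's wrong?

My best bet is the weekly mean itself. It turns a few short waterings into endless drizzle, which can leave modeled soil drier than the same water in pulses, even on daily averages. The likely route is canopy interception: the modeled leaves stay wet and evaporate water that really reaches the soil. Rain goes in at its true intensity, which would explain why rainy spells match. Not every model behaves this way, so test yours.

Enter the same metered volume at the actual run times from the controller. If those are lost, try two or three predawn waterings a week at the sprinklers' rate, typically 10 to 15 mm/h for rotors or about 40 for sprays. Rerun one dry month and compare daily mean moisture, which should rise, and canopy evaporation, which should fall. If you must keep weekly means, apply the water below the canopy, less roughly 0.5 to 1 mm per real watering, and check against the pulsed run, since a dry offset may remain.

If canopy evaporation was already small, the drizzle may be evaporating from the top soil layer before reaching probe depth. That shows up as high soil evaporation, and realistic pulses fix it too.

Should the gap survive, the probes may be getting more water than the plot average. Set out about 20 catch cans for one cycle, including some beside the probes, and use that local depth as input. If the cans average more than the metered depth, check the area you divided by. Leave the soil parameters alone, since they already work under rain.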